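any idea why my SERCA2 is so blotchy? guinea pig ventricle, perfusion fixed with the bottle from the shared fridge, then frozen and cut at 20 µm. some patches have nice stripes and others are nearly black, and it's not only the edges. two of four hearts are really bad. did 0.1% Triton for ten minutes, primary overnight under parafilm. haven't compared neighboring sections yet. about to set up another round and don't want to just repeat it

My best bet is uneven perfusion fixation, given that two hearts are much worse than the others. Clots or air can keep fixative out of whole territories, and an old shared bottle could make that worse.

Before the full round, stain three consecutive sections from one bad heart and one good one, adding WGA and DAPI. If the same patches are dark in each neighbor, the problem is in the tissue. If they move, it's the staining.

- If they stay put and the cells look swollen or ragged, suspect underfixation. Trapped red cells also point to poor perfusion. Ten minutes in fresh 4% PFA on the slide may help preserve what's left, but won't restore lost structure.
- If they stay put but look well preserved, the epitope may be masked, especially if the bottle contained glutaraldehyde or the hearts sat in it. Check the label, and try citrate at pH 6 for 15 minutes at 95 °C, using charged slides.
- If they move, suspect bubbles or parafilm touching the tissue. Use a hydrophobic pen ring and 100 to 200 µl per section, uncovered in a humid box.
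- If a z-stack shows stripes only at the surfaces, penetration is poor. Your Triton step is light for 20 µm, and a wavy section can then look patchy in a single confocal plane.

I'd improve the staining in that same test: 0.3% Triton for 30 minutes, an hour in 5% serum, then primary overnight at 4 °C with 0.1% Triton and no parafilm. Cutting at 10 µm will also help.

For new hearts, heparinize, flush with bubble-free buffer until the effluent clears, then perfuse fresh 4% PFA and postfix slices for two to four hours. Look for even blanching and stiffening. If the two bad hearts stay patchy, try another region of the block, but leave them out of intensity comparisons, since fixation damage could pass for SERCA2 loss.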